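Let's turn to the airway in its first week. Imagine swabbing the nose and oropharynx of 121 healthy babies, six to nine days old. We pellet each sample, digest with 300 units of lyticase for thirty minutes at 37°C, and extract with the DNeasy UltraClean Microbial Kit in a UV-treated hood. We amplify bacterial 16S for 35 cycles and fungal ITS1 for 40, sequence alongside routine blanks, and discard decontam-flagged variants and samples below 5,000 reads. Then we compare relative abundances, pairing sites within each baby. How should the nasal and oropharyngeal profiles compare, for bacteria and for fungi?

Lyticase weakens fungal walls, bead beating releases the DNA, and PCR amplifies whatever template is present, so our profiles describe proportions within each swab. With so many cycles, we might wonder whether stray DNA could create a difference between sites. Both swabs pass through the same reagents, so contaminants would have to fill much more of the profile at the sparser site while also escaping our blanks and decontam. That is implausible for the dominant bacteria, which have colonised both sites well by one week. Fungi are scarcer, and we would not build a story on one rare mould, but residual traces are unlikely to drive the broad comparison across so many paired, filtered samples.

For bacteria, we expect clear separation. The nose should resemble skin, with abundant Staphylococcus and Corynebacterium, and Dolosigranulum or Moraxella in some babies. The oropharynx, bathed in saliva and milk, should be dominated by Streptococcus, accompanied by Gemella, Rothia and Veillonella.

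For fungi, we expect patchier profiles and more samples lost at the read threshold. Both sites receive yeasts such as Malassezia and Candida from caregivers, along with airborne fungi such as Cladosporium. The nose may lean towards skin yeasts and inhaled spores, and the oropharynx towards Candida, though those details are less predictable. Overall, we should find two distinct bacterial communities, with fungal profiles that overlap more and vary considerably from baby to baby.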